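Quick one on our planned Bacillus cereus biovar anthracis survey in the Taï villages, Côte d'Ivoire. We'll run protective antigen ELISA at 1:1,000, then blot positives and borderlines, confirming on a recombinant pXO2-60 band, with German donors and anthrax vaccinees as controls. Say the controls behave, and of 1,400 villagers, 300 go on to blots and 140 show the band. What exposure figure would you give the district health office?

The count is 140 out of all 1,400 villagers, since the 300 were selected by the screen. That gives 10%, with a 95% interval of roughly 8.5 to 12%, somewhat wider if positives cluster by village or household.

Before calling that exposure, I'd ask whether antibodies to other local bacteria could produce the band, since German donors won't have met the same organisms. But each person you count has already reacted to protective antigen at 1:1,000, at least at borderline level, and then to a separate protein encoded on the other virulence plasmid. To explain much of the 140, cross-reactions would have to hit both antigens in many of the same people. Your vaccinees show that antibodies to protective antigen don't themselves give the band. Bcbva makes both proteins and circulates in Taï wildlife, so it is much the likeliest explanation, and I wouldn't discount the figure for the occasional false positive.

Antibodies record past contact, so the office shouldn't read this as a count of illnesses or current infections. People whose antibodies have faded will also be missed.

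I would tell them that about 10% of the villagers surveyed, 140 of 1,400, have serological evidence of past exposure to Bcbva.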